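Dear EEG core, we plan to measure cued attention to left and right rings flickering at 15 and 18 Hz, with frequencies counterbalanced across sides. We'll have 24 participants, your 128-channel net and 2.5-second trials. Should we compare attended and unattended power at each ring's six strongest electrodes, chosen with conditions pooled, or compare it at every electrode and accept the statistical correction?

Unequal responses to the two frequencies might seem the main hazard, but your counterbalancing keeps frequency from being confused with side.

What separates your options is that the first lets signal size decide where a difference may be found. It buys sensitivity provided that the pattern keeps its shape between conditions. If activity is redistributed, the largest difference may be somewhere you have excluded, however impartially you chose.

For your rings, the strongest six will probably be contralateral. Attention sometimes boosts the response there, but its effect can instead be ipsilateral, conceivably because the response spreads. You could end up with excellent tags and an understated or absent attention effect.

We recommend testing every electrode, with cluster-based permutation as the correction. Discard the first half second, then detrend and Fourier transform the remaining two seconds, which hold whole cycles of both tags. Make attended-minus-unattended maps per participant and ring. We'll define about seven neighbours per electrode, connected across the midline, and sum adjacent same-sign t-values passing p < .05. At least 1,000 random sign flips of whole maps will give the distribution of the largest absolute sum. With two rings to test, require a cluster to exceed its 97.5th percentile.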